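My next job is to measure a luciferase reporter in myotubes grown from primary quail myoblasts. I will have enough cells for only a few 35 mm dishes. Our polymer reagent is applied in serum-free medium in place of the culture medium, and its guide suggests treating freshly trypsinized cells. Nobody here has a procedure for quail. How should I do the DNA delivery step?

I need these cells to fuse afterward. Mouse C2C12 myoblasts transfected with a polymer in suspension can express little and look poorly differentiated. Quail cells may not share that problem, but I would be risking a week and scarce cells for almost no saving. I will therefore plate first and transfect the attached layer when it is nearly confluent. Each dish gets 200 µL serum-free medium plus 200 µL complexes, since the complexes alone can give lower expression. I will check fusion against an untransfected dish before trusting the luminescence.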